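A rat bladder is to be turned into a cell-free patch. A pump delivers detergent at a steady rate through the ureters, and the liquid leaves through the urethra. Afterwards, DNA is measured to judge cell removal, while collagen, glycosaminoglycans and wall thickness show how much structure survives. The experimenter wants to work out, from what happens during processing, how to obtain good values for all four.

The narrow urethra is the only exit. At steady flow, pressure across the wall is approximately P = Q × R, where Q is flow and R is outlet resistance. High resistance therefore raises pressure and expands the bladder.

Expansion increases the fluid volume V, and the mean time that fluid spends inside is V/Q. Thus one restriction both stretches the matrix and slows the removal of released DNA, which may settle back onto collagen.

Lowering R addresses both effects. Cut off the apex, pump through both ureters at 3 ml/min, and clear or widen the outlet at any sign of pooling. Extending detergent exposure would leave the restriction in place.

Free drainage should retain nearly native collagen and glycosaminoglycans, avoid thinning, and leave about a third to a half as much DNA as filling does.

This mechanism is proposed, and pressure and redeposition remain unmeasured, so check all four outcomes against native tissue. Controlled low-pressure or cyclic filling is not ruled out. If the organ must stay closed, validate another freely draining route.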